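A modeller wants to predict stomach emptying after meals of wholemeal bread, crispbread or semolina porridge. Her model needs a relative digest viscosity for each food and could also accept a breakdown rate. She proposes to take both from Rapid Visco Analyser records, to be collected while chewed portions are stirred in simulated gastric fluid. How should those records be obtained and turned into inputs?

The analyser infers viscosity from the torque on its paddle, so a reading represents the whole digest only if the contents are mixed. Chewed cereal gets dragged around the smooth cup and mixes poorly. Accounts of this are only incidental and the error is unquantified, so there is no correction factor to apply afterwards.

It follows that mixing must be secured beforehand. Stop a pilot of each food early and check the paddle for a riding lump. If any has one, space three vertical plastic baffles, each 1 × 1 × 50 mm, evenly around the wall, about 1 mm clear of the standard paddle, and confirm mixing.

Torque also depends on geometry and speed. Hence every food must share one cup and one set of conditions, giving:

Relative viscosity = final viscosity of the food ÷ final viscosity of a reference food.

Finally, anything obstructing the paddle raises torque. The spikes in baffled traces may therefore be trapped fragments, but that is unconfirmed, and their duration only suggests how fast food disintegrates. Give the model the comparative viscosity ratios, and derive no rate constant from the spikes.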